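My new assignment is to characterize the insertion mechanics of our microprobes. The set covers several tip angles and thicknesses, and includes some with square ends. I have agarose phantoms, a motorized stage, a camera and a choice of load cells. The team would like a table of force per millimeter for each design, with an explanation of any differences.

The natural first move is to average each design's traces and read the slope as shaft drag. But that could blend two ways of breaking the gel. Over about 1.5 mm, thin, sharp polyimide tips make straight cracks with hardly any rise in force. Blunt or thick ones can make cones and compress the material ahead, steepening the slope tens of times or more. Steps 4 and 5 will therefore matter most.

1. I'll guess each mode from tip angle and contact length, meaning thickness for a pointed shank and the larger cross-sectional dimension for a square end. At 25 µm thick, 15–45° should crack straight. Around 60°, or 75 µm thick at 20°, either mode is plausible. Square ends should give cones.

2. I'll run pilots to full depth, including the bluntest design, and choose a load cell with ample room above the largest force.

3. For every trial, I'll fit the slope before puncture, Ki, and after it, Ke, then calculate φ = Ke/Ki. In short insertions, values under about 0.3 suggest straight cracks. Higher values could reflect cones or friction.

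4. I'll film with DiI at 2 mg/mL in ethanol, allowing seconds for cracks to stain. Penetration well short of stage travel supports cones. I'll note any switches along the way and classify trials before averaging.

5. I'll measure withdrawal force or compare bare and lubricated probes, because friction can multiply the force severalfold, even with a sharp tip. Lubricant might alter cracking, so both conditions get filmed.

Labs do not all see the same behavior, so my guesses need confirming in our gel, especially at greater depths. My table will also note that these modes are unconfirmed in living brain, and that peak phantom force alone should not select a design.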